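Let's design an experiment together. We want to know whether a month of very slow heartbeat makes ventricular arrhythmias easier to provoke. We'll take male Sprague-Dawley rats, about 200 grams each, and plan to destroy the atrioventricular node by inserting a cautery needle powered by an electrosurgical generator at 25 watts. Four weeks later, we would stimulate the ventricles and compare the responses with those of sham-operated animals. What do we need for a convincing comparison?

You need blocked rats that are alive in a month, and our plan puts that at risk. In these young males, a needle buried in the heart at that power often sticks and causes a fatal bleed. No stimulation protocol can make up for those losses.

So remember that you can destroy this node from the surface. Do that, and most of these rats are still blocked four weeks on, though you should expect about one death in ten.

Here is how. Cut three centimeters of straight iron wire, 0.8 millimeters thick, and polish the end into a dome. Attach it to a monopolar pencil with insulating tape. Don't go up to two millimeters, because that size usually catches the aorta, and again the rat bleeds to death.

Your animal is anesthetized and ventilated, with pain relief given and the return electrode on its back. Go in on the right, between the third and fourth ribs. Ease the right auricle away with a sterile swab, and you'll see a fat pad next to the aortic root. Let the dome sit between the fat and the aorta. You pierce nothing, and you stay off the aorta. Now give 25 watts, in coagulation mode, for three seconds.

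Look at the electrocardiogram. You want P waves marching along independently of a slow, steady ventricular beat. If you haven't got that after a minute, you may try once more, and then you stop. Stay with the animal for two hours. Take five minutes of recording at one, two and four weeks, so you know that your blocked group really is blocked.

Now, labs disagree here, and some are happy with their needles. So practice on fresh cadaver hearts, then do a small approved pilot. Out of all the rats you operate on, count those that bleed to death in the first hour and those blocked at four weeks. When both counts look good, launch the arrhythmia study.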